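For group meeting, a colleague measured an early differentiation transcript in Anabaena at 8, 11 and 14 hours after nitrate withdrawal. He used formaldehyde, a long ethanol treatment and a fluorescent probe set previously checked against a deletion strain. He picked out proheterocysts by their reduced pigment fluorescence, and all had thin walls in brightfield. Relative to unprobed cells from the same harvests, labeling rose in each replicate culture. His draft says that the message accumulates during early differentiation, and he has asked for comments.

The conclusion is reasonable, and the sampling suits the question.

The point to consider in a series like this is whether the cells became harder to label as they developed. That matters once the heterocyst envelope is complete, roughly a day after nitrogen removal. Signal can then disappear and return in older cells, probably through changes in permeability, so a series ending in blank, thick-walled cells should be continued. Here the last harvest was at 14 hours and every scored cell was still thin-walled. The finished envelope was not yet present, and the claim concerns only early development. Later harvests are unnecessary.

He should complete the ordinary analysis as follows.

1. Keep selecting cells from the pigment and brightfield images with the probe channel hidden. This prevents brightly labeled cells from being favored.
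2. Measure mean probe intensity in each selected cell, confirming that acquisition settings were identical and that no pixels were saturated.
3. Subtract the mean for unprobed proheterocysts of the same stage and harvest. A pigment correction factor taken from vegetative cells would be unsuitable, because the relation between the channels changes during differentiation.
4. Set a positivity threshold from those unprobed cells, applying the same rule at every time. Report the fraction of proheterocysts above it along with their intensities.
5. Summarize each culture separately, and show the variation between cultures. Cells from one flask are not independent biological replicates.
6. Include the deletion control in the figure, and state that the deletion removes the region covered by the probes.

The intensities are semiquantitative, so he should avoid quoting a precise fold change. With that wording, he can present the rise as accumulation of the message between 8 and 14 hours.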